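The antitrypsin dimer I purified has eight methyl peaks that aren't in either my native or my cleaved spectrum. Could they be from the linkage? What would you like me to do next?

Yes, they could, since the linker and subunit contacts have no equivalent in either monomer. They could also reflect where your reference was cleaved, or come from the unpartnered ends of an open dimer, latent protein, or clipped or oxidised material. I'd like you to work through these in order.

1. Overlay spectra recorded at matching temperature and buffer, with the references contoured near the noise. Look for weakened monomer peaks near the new ones, and map those residues onto the cleaved structure. A single patch would be encouraging, though one at the base of sheet A could come from the reference.
2. Check which protease made that reference. Glu-C leaves the inserted strand four residues short, shifting nearby methyls so that ordinary inserted-state peaks look new. If yours wasn't cut at P1-P1′, remake it with chymotrypsin (1:1.5 enzyme to antitrypsin by moles), removing the abundant covalent complex by anion exchange. Peaks that now match aren't linkage peaks.
3. Compare volumes and linewidths. One linkage in an open dimer should give roughly half the volume of a shared peak, relaxation permitting. Very sharp peaks suggest flexible segments, peptides or small contaminants, and a diffusion filter will suppress the last two.
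4. Run native PAGE, SDS-PAGE with and without reductant, and intact mass on the NMR sample itself, checking for monomer, disulfide-linked dimer, clipping and oxidation.
5. If it is clean, record latent monomer and a trimer or longer fraction. Peaks shared with latent protein aren't specific to the linkage. Per subunit, linkage peaks should persist or grow with chain length, while end peaks should fade.

Hold off on mutants until then. For any peaks that still look like linkage, we can test the likeliest assignments with conservative substitutions, starting with two or three.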